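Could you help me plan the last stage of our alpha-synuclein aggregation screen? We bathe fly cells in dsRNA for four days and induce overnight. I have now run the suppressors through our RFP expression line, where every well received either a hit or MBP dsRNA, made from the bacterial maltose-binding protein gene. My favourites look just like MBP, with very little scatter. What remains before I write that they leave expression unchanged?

First establish that MBP leaves it unchanged. One accidental match to a fly transcript might lower RFP, and your favourites would then be lowering it equally. Low scatter cannot exclude this, though evidence on its frequency is lacking.

Run MBP, a second unrelated dsRNA and untreated cells together, inducing identically. Compare RFP per cell across independent repeats. If everything agrees well within your cutoff, proceed. If MBP alone is down, retest your suppressors in both lines against the clean control. If both dsRNAs drop alike, keep dose-matched controls as your reference.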